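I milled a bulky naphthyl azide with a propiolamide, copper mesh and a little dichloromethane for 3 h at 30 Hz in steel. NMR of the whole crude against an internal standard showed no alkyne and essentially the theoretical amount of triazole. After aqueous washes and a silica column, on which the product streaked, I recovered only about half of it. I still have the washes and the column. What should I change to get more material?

Work on the purification. When bulky partners convert poorly on copper mesh, it is worth adding an equivalent of sodium ascorbate and milling for 6–8 h, because a short run on the metal alone can leave most of the alkyne untouched. Your quantitative NMR shows that the alkyne had already become triazole by 3 h. The mesh did its job, and neither an additive nor more time can make more product.

The streaking points to the silica. Flush the column with a stronger eluent, such as 5–10% methanol in dichloromethane, and check what comes off by TLC and NMR. Check any mixed fractions as well. Then back-extract the saved washes with dichloromethane. If your product has a basic group, neutralize any acidic wash first. Rinse the drying agent too, in case product has crystallized on it.

For the next batch, mill exactly as before. Assay a measured portion after the washes and again after chromatography to locate the loss, and use a shorter column or recrystallization if silica is responsible.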